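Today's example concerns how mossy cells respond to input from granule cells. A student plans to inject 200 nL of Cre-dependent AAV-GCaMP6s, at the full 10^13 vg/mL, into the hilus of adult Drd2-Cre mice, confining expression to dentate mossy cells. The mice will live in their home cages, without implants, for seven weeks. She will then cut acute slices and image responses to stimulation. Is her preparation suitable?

She should go ahead at the full dose. Some of you will have hesitated at hearing GCaMP6s, dentate gyrus and seven weeks together, so let us recall when that combination means trouble.

High-dose GCaMP6s in granule cells causes generalized seizures, whether it arrives by AAV9-CaMKII or by a Cre-dependent AAV1 aimed at those cells. In mice without optical implants, the seizures cluster at weeks 6–8. For granule cell work, we would choose GCaMP6f or dilute the AAV9-CaMKII vector fiftyfold.

Now ask which cells make the indicator in her mice. It is confined to mossy cells. Granule cells supply the input she wants to study, but they carry no GCaMP6s. Full-dose Cre-dependent GCaMP6s in mossy cells does not cause seizures in mice without optical implants, and her mice have none. Diluting would cost her brightness, and changing indicator would cost her sensitivity, with no seizures to prevent.

She can confirm the expression pattern in her slices, as anyone would with a Cre line. She keeps her vector, her dose and her seven-week schedule.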